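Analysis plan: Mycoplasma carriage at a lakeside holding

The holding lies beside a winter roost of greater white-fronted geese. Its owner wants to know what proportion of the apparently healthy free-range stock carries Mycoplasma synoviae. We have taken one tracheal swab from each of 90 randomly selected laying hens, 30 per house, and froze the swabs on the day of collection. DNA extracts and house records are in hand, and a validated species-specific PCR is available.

We first considered whether the sampled site suits the host. Airway swabs badly underestimate Mycoplasma carriage when the birds tested are apparently healthy wild geese. Like farmed geese, they carry their mycoplasmas mainly in the cloaca, so that is where a single swab should be taken from them. The birds tested here are chickens, and the target is M. synoviae, which is detected much more readily in the trachea than in the cloaca. The neighbouring roost does not change that, and the tracheal extracts will be analysed as collected.

Each extract will be tested with the M. synoviae PCR, with positive and negative controls in every run and an internal amplification control in every reaction. Inhibited samples will be retested, and any that remain invalid will be listed separately.

Carriage will be estimated as positive hens divided by hens with a valid result. We will report this for each house with a 95% binomial confidence interval, naming the swab site. A positive will be interpreted as detection of DNA, without implying clinical disease.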